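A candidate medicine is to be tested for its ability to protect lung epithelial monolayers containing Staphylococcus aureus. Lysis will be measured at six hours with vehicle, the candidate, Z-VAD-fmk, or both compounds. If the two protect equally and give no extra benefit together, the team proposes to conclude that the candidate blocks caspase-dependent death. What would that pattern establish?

Begin with what produces the signal. Lysis in these wells reflects both bacterial attack and the host's response. One contributor is staphopain A, a secreted bacterial protease whose activity brings lung epithelial death forward.

Next define protection as lysis with vehicle minus lysis with inhibitor. This difference includes the consequences of everything the inhibitor touches. Assigning it to caspases requires that no other target contribute.

That condition cannot be assumed, because Z-VAD-fmk inhibits purified staphopain A and might do so in the monolayer. Equal bacterial loads would not restore the assumption, since a protease can affect killing without affecting numbers. Thus the difference measures "Z-VAD-fmk-sensitive" death.

It follows that a candidate matching this reference inherits its ambiguity. A lack of added benefit could reflect a shared host target, a shared bacterial target or different steps in one chain.

To isolate the caspases, change them alone. The team should first try infecting normal and caspase-deficient cells with neither compound, and pursue a caspase mechanism for the candidate if the deficient cells die less.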